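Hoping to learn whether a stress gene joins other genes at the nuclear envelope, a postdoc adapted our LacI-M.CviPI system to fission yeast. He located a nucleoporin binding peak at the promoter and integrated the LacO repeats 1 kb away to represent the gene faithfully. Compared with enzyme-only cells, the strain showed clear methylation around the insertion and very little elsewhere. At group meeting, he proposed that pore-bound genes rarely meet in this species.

The experiment cannot yet separate a species difference from a consequence of where he put the repeats. In budding yeast, an array within roughly 3 kb of a pore attachment finds only a fraction of the distant partners seen from 6–9 kb, sometimes less than a tenth. A short leash probably keeps the enzyme from visiting much of its surroundings. It still marks adjacent DNA, so his positive local result does not settle the matter.

That distance rule is untested in fission yeast, and he should check it directly. He should keep the present strain and add insertions at about 7 and 9 kb, confirming that neither has a closer nucleoporin peak on its other side. All three strains need identical repeat numbers, induction and analysis against the enzyme-only control. He can then plot local and distant contact counts separately against distance from the attachment.

If only the distant counts climb, his first construct was probably undercounting. If they stay low, he has better grounds for saying that this particular gene has few partners.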